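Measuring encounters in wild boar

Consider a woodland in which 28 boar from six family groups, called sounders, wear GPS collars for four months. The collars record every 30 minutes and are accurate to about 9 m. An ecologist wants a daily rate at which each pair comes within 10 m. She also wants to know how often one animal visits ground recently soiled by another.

Most people would first fit a movement model to each boar, fill the gaps, and replace the raw contacts with the predicted ones. This does uncover meetings between sounders. Within a sounder, however, it can remove more contacts than it adds.

Fitted tracks need not pass through the fixes, and each is smoothed without reference to the others. Two sows recorded 7 m apart may be placed 13 m apart. Because neighbouring predictions are strongly correlated, they may stay too far apart for the entire half hour. Constant companions have many such contacts to lose, which makes step 4 the essential one.

1. Fit a continuous-time model to each animal and predict on a common one-minute grid. Measure displacements from the fixes. Even a few metres matters against a 10 m threshold.
2. Weight pairs of positions by w = f(distance) × g(lag), with f equal to one within 10 m and zero beyond. Direct contact uses zero lag only. For soiled ground, use g = exp(−lag/T), where T is the deposit's mean persistence, and keep A following B separate from B following A.
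3. Collapse predictions to half-hour windows before calculating daily rates, counting one direct contact if any minute is close. Minute totals are larger merely because there are more steps.
4. Compare raw and predicted rates for every pair. Count pairs gained, lost, increased and decreased, within and between sounders. Look up predicted separations at the times of raw contacts.
5. Use the predictions to identify and locate rare links. Wherever sounder-mates lose contacts, publish their raw rates alongside. A joint movement model might help, but that remedy is untested.
6. Repeat with 5 and 15 m thresholds and other fits. Thin fine-scale or simulated tracks, including animals travelling together, and count missed and false contacts.

Position errors can become considerable with gaps beyond roughly half an hour, depending on the species. Good performance on independently wandering animals does not establish accuracy for a sounder.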